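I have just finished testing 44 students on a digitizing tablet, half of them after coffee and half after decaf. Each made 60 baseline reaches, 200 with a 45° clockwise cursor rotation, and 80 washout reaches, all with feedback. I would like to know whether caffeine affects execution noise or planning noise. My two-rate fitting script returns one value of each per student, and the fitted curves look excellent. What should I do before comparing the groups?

Refit with fast planning noise that depends on the fast state. Your script probably books the extra scatter of early learning as execution noise and underestimates fast planning variance, possibly severalfold. Good mean curves cannot expose this.

1. Keep execution variance σ² and slow planning variance s², but make fast planning variance s² + κ²(m_f² + P_ff), using the Kalman filter's predicted fast-state mean and variance.
2. Maximize each student's likelihood. Let execution noise also enter the state update with gain (q−1)b, where b holds the error sensitivities and q is the anticipated fraction, fitted between zero and one.
3. Compare AIC with your original model and with one having κ = 0 and execution variance σ² + λ²(previous error)². Support for scaling is still thin, so test it here.
4. Give most weight to residuals from the noise-free trajectories. Plot their group-average lag-one autocovariance in 21-trial windows against matching simulations. A rise after rotation onset favors planning noise, whereas a dip favors execution noise.
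5. If scaling holds, compare coffee and decaf on σ², s², κ and trial-averaged fast planning variance, which may include re-aiming.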